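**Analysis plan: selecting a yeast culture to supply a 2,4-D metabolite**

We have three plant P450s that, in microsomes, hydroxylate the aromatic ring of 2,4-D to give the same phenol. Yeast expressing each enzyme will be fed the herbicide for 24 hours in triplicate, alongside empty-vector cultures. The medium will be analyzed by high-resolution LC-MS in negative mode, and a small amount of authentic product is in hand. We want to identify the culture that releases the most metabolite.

The target list depends on whether the first product is a primary alcohol. Such alcohols, formed for example at aryl methyl groups, can be oxidized to carboxylic acids during a day in yeast, so searching only for one added oxygen can miss an active enzyme. Our product is a phenol, and 2,4-D has no methyl group. That route is closed, and we will use the usual search for the hydroxylated product.

1. We will start all cultures at the same density and herbicide dose, and record their densities again at harvest.
2. We will pellet the cells and process equal volumes of medium identically. Samples will be injected in random order, with blanks to check for carryover.
3. We will extract the deprotonated parent at m/z 218.962 and the product, 15.995 Da heavier, at 234.957, using a 5 ppm tolerance.
4. We will accept a product peak if it exceeds empty-vector background, shows the isotope pattern of two chlorine atoms, and matches the standard in retention time and fragmentation.
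5. We will prepare a calibration series of the standard in spent empty-vector medium and use it to convert peak areas to concentrations. Samples above the calibrated range will be diluted and rerun.
6. We will report each replicate and the mean for each strain, then select the strain with the highest concentration. If the leaders differ by less than the scatter among replicates, we will repeat those cultures before choosing.

The ranking will describe culture output, which also reflects expression, growth and uptake. It will not be presented as specific activity, since that requires microsomes with quantified P450. A culture with no product will be recorded as unproductive under these conditions, without overturning its enzyme's known microsomal activity.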